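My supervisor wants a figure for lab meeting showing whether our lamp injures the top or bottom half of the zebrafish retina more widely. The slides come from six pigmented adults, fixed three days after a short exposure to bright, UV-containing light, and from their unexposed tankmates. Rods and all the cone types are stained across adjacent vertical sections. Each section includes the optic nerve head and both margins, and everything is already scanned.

I need to settle where the bottom half ends before measuring anything. The nerve catches my eye, but it sits low in a zebrafish retina. A stripe of rod loss could be entirely above it and still be mainly in the bottom half, so dividing there could make my figure say the opposite of the truth.

I will trace each retina end to end and set zero at half the arc length. Then I will mark lesion edges for every subtype, counting rods as damaged wherever their signal is down by half or more against the same location in the tankmates. The damaged length on each side of zero, divided by the half-arc, gives me two paired values per fish.

Each subtype gets its own panel. Rod and red/green lesions may reach farther ventrally, and UV and blue lesions farther dorsally, but that expectation rests on limited evidence, so our slides must decide. I will show the nerve as a tick mark and check that nudging zero by my tracing error preserves the answer.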